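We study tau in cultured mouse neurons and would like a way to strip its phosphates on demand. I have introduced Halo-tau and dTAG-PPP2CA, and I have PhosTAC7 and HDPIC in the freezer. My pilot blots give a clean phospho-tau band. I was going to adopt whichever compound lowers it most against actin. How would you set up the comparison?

That ranking could reward protein loss, because these chloroalkanes can deplete a Halo fusion without dephosphorylating it. Whether your tau fusion is affected needs testing.

Titrate each compound in neurons expressing comparable amounts of active PPP2CA, inactive H118Q, or dTAG by itself. Calculate total tau over actin and phospho-tau over total tau. Choose a compound only if the latter falls specifically with active enzyme. If tau simply dwindles in all three, try bromoTAG-tau with non-covalent BDPIC before dropping PPP2CA. That pairing works for TFEB, but tau must pass these controls independently.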